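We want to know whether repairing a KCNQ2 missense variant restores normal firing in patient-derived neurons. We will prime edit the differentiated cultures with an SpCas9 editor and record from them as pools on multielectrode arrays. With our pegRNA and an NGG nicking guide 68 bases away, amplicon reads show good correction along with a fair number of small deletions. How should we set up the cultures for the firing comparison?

Revisit the nicking guide before recording, because KCNQ2 indels could alter firing and mask rescue. Yours also cuts unedited DNA, permitting simultaneous nicks. Scan the repaired sequence, opposite the pegRNA protospacer strand, for NGG and NAG guides whose protospacer or PAM depends on the repair, with no minimum distance. These nick mostly after editing, and weak NAG recognition can suffice. Support for NAG is limited, so confirm by sequencing that a candidate beats the pegRNA alone with acceptable indels. Then compare pools edited that way with mock-treated pools.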